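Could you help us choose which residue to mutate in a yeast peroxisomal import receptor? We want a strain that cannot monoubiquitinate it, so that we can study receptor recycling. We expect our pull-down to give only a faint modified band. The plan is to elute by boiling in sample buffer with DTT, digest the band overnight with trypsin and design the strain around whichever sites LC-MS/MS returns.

Most people would take the best-scoring lysine and change it to arginine. That could give you the wrong strain, because receptors of this kind can carry ubiquitin on cysteine, and DTT cleaves that bond. Heat and long, mildly alkaline digestion also remove ubiquitin from serine.

1. Elute in SDS at room temperature without thiols. Use TCEP if you must reduce.
2. Charge wild-type and C85S UbcH5c with ubiquitin, and process them alongside as cysteine-linked and serine-linked standards. In quantity, these remain identifiable even after boiling, so their success cannot exclude losses from your faint band.
3. Skip iodoacetamide, whose double adduct imitates diglycine. Search for +114.0429 Da on lysine, cysteine, serine and threonine, including charges three and four.
4. Repair the preparation if the standards give no sites. If the receptor alone gives none, try Arg-C Ultra with Lys-C for three hours at pH 5 and 37 °C, although a gain for diglycine has yet to be shown.

Mutate the residue that the fragments identify. Other residues may compensate, so keep that strain for your recycling assays even if its total ubiquitination looks unchanged.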